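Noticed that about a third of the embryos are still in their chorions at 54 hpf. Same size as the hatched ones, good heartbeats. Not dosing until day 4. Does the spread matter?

No, that's normal. Zebrafish hatch between about 48 and 72 hpf at 28.5 °C, so a third still in their chorions at 54 hpf is nothing to worry about. Hatching time is a poor guide to developmental stage, and matching size and good heartbeats suggest that they're keeping pace. Nearly all should be out by day 3, well ahead of dosing.

For now, keep them at around 50 per 10 cm dish, change the medium, and remove empty chorions and any dead embryos. If a few are still inside at 72 hpf, open the chorions with two pairs of fine forceps so that they have a day to straighten out. You'd only need to dechorionate the whole batch if you moved dosing earlier, since the chorion can slow the uptake of some compounds.

On day 4, pool the early and late hatchers and assign them to treatments at random, leaving out any with oedema, a persistently bent body or obvious delay. Deal them across the groups in rotation, because the easiest larvae to catch otherwise all end up in the first treatment.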